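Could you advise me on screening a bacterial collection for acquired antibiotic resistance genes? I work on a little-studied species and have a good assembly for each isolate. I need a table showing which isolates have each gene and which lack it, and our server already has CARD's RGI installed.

Most people run RGI with defaults and treat unlisted genes as absent, but its bitscore cutoffs can exclude even full-length, 99%-identical variants. These become Loose hits, which stay hidden until you add `--include_loose`. Use that flag, then shortlist hits of any category with at least 80% protein identity, 80–120% of reference length and a nearly complete alignment. These are untested starting values, so try a known carrier if possible. Put all your genomes through ResFinder as well, allowing imperfect matches. Accept intact genes that both find, and align disputed ones yourself.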